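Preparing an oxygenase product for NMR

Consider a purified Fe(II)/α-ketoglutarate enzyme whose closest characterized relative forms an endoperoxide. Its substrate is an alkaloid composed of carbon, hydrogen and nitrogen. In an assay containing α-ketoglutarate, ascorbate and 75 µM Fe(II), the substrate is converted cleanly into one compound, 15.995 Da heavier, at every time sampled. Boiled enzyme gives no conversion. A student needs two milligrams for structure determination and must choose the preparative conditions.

The student should scale up the existing assay, iron included. Supplemental iron is a concern when the product may be an endoperoxide, because free Fe(II) can cleave the O–O bond and produce an isomer with the same mass. Such assays should begin with only the enzyme's copurified metal. Here, however, an oxygen-free substrate has gained a single oxygen atom, and a peroxide requires two. Whatever the related enzyme makes, this product has no O–O bond to lose. Increase the volume, keep the mixture aerated, purify the compound and locate the oxygen by NMR.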